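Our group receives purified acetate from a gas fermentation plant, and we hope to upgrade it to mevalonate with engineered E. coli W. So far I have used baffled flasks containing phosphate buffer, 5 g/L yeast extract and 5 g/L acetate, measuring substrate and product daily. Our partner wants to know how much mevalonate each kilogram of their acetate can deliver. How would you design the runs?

I would base the estimate on a defined medium. Your cells can make mevalonate from yeast extract, so titer divided by acetate uptake could promise conversion that is hardly happening. A blank lacking acetate measures that background while leaving the poor conversion untouched.

Prepare strongly buffered salts with trace metals and your present acetate concentration. In place of extract, supply 1.15 g/L monosodium aspartate monohydrate once, along with thiamine, nicotinic acid, pantothenate, pyridoxine, riboflavin, biotin and folate. Wash the inoculum. Alongside your current host, run one with ldhA and adhE deleted, as aeration is no reason to dismiss those deletions.

Give every condition an acetate-free twin. The figure for your partner is the difference in mevalonate between twins divided by the acetate used. Then vary aspartate from none to double and adopt the least that maintains this difference. Doubling should raise only the background, and production should continue after aspartate is gone.

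Take those checks seriously. The approach rests on pyruvate-derived diols, without isotope tracing, whereas mevalonate comes from acetyl-CoA. Your strain may also manage without aspartate.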